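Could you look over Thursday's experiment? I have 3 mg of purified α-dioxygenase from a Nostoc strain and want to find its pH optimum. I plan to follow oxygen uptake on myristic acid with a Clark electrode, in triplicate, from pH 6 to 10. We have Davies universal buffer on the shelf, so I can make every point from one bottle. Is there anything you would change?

I would change the buffer. α-Dioxygenases can lose much of their activity in phosphate and some sulfonate buffers, such as PIPES. Your mixture puts phosphate into every reaction, and because inhibition can vary with pH, a broad plateau could look like a low, sharp peak even after normalizing.

Use separate 0.1 M buffers: acetate at pH 6, Tris–HCl at 7–9 and glycine–NaOH at 9–10. Run both Tris and glycine at pH 9, plot each buffer separately, and read any jump as a buffer effect. Few homologues have been examined, so that check matters for yours.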